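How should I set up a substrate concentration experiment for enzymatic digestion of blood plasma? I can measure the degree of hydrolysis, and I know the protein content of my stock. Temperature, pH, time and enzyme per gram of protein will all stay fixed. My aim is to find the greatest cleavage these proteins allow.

People usually dilute with water and trust the weakest mixture as uninhibited, but salts and anticoagulant remain in the same proportion to enzyme. With citrated plasma and Alcalase, even dilute digests can fall short by around a third.

First dialyse against cold distilled water, using roughly 14 kDa tubing, until fresh changes remain near 1 µS/cm. Measure protein afresh and prepare your loadings and enzyme doses from that. Expect higher, flatter results. Other enzymes and plasmas may differ, so include untreated samples at your lowest and highest loadings.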